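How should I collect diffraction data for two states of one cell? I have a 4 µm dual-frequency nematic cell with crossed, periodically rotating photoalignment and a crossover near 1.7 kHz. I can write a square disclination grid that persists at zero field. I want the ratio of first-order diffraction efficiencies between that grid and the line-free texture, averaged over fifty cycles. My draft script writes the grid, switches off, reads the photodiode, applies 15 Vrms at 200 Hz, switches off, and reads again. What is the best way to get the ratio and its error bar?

Best answer: Change the erase step before collecting anything, because your ratio depends on the second reading coming from a line-free cell. Driving at 200 Hz stands the bulk director upright, but an energy barrier separates the textures, and the grid can partly return at switch-off. You could be measuring a varying mixture of both states, which biases the ratio and inflates its scatter. Extra voltage is no dependable cure.

Destabilize the lines by passing through the crossover, where the director fluctuates strongly.

1. Confirm the crossover at your bench temperature, using dielectric data or the frequency where the aligning effect reverses.
2. Sweep from 5 kHz down to 1 kHz at a constant 8 Vrms. The crossover rises with temperature, so make sure this range covers any drift.
3. Allow tens of seconds and watch under a microscope for line breakup. If lines survive, sweep more slowly or raise the voltage a little.
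4. Hold between 100 Hz and 1 kHz until the cell is mostly vertical and free of lines, then switch off.
5. After relaxation, inspect the beam area with and without polarizers. A few boundaries between shifted domains are acceptable, but periodic patches mean the erase failed.
6. Take the line-free reading. Rewrite with low-frequency drive followed immediately by drive well above crossover at roughly 14 to 20 Vrms, then switch off and read the settled grid. Skipping the low-frequency stage gives a diagonal network.

Calculate the ratio of background-subtracted readings for each cycle. Report the mean and standard error, after checking for drift. Keep the drive modest, since heating scales roughly as frequency times voltage squared.

This reset rests on qualitative microscopy, and its failure rate is unknown, so log any failures. It also requires that the line-free texture has the lowest free energy, and it cannot remove lines imposed by anchoring defects.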